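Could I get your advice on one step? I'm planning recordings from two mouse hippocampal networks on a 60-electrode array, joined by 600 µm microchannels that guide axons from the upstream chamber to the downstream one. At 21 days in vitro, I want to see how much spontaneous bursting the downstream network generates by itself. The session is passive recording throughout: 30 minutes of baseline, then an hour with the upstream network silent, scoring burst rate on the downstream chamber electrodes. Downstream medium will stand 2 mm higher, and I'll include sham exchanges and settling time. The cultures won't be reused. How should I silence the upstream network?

Your choice depends on stopping upstream spikes completely while leaving downstream excitability alone. Glutamate receptor blockers stop synchronized bursts but allow intrinsically active cells to keep firing down the channels, and muscimol can also leave some activity. Tetrodotoxin blocks the spikes themselves, and slow washout costs you nothing with cultures that won't be reused.

The main question is whether it could reach the other chamber. Your 2 mm head supplies about 20 pascals, which in typical channels a few micrometers high drives flow toward the upstream side at tens of micrometers per second. Diffusion across 600 µm corresponds to less than one micrometer per second. Axons will narrow the passages and reduce that margin, but flow should still dominate, and so little volume moves that the head should last the hour.

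Tetrodotoxin will also block any axon lying in the treated chamber, including stray downstream axons that grew backward. That won't silence their cell bodies or local branches. Losing excitability near the channel entrances would matter if you wanted to stimulate the connecting axons there, but your session is entirely passive.

Upstream terminals will remain in the downstream chamber and continue releasing occasional vesicles without spikes. Those miniature events carry no upstream burst timing, and cutting the axons to remove them would introduce injury. The downstream network will also begin adapting to its lost input, but substantial synaptic scaling generally takes many hours, so your window should mostly reflect its existing capacity to burst. Disturbance from the liquid handling is already covered by your shams and settling time.

I would use 1 µM tetrodotoxin in the upstream chamber, delivered in warmed, conditioned medium by an equal-volume exchange that preserves your height difference. Your upstream electrodes will show when firing has stopped, and you can score the hour after the planned settling period. I'm confident this will answer your question with the design you already have.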